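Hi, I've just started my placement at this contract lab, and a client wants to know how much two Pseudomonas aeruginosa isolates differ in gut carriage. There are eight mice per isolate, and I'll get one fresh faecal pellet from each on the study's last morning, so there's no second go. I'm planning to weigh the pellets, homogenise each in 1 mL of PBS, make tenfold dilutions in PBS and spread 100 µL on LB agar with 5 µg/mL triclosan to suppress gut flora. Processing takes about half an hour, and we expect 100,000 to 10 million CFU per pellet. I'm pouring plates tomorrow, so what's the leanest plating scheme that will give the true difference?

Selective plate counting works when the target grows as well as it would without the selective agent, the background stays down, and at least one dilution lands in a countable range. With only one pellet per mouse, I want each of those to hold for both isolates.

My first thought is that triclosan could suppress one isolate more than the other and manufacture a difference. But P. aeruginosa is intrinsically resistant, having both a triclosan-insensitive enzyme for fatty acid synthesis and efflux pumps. So far I am assuming that this resistance survives sample handling. Nothing in the set-up would make me doubt it, and the exception is something that came to light only by experiment. After roughly half an hour in PBS, many still-viable cells can fail to grow on LB-triclosan, and some strains suffer far more than others. The evidence is thin and the cause unexplained, but the error could be as large as the difference being sought. A PBS-held culture plated on LB with and without triclosan would expose it.

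Vogel–Bonner minimal agar suppresses background through nutrition and recovers such cells well, so I would switch to it. For countable plates, 100 µL samples a tenth of the pellet, giving about 100 colonies at 10⁻² for the lowest expected load and at 10⁻⁴ for the highest.

Pour Vogel–Bonner agar with no triclosan, to avoid the risk of undercounting one isolate. Spread single plates of the 10⁻², 10⁻³ and 10⁻⁴ PBS dilutions, 48 altogether, and compare log CFU per gram. Try uninoculated faeces on a spare plate first to check background.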